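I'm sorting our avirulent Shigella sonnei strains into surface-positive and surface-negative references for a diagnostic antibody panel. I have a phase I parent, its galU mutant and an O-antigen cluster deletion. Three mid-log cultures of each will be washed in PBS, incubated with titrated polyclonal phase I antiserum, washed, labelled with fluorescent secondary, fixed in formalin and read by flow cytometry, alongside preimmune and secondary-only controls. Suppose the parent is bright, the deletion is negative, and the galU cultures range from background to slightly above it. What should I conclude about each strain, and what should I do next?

Provided the preimmune and secondary-only controls are clean, the bright parent and negative deletion show that your serum is detecting phase I antigen. They also make poor reagents or formalin damage to the fluorophore unlikely explanations for the dim galU cultures.

The galU result is harder to read. Without UDP-glucose, the mutant makes a truncated LPS core with no attachment site for O antigen, so a negative looks like the expected answer. However, it should still make the repeat unit, and S. sonnei also exports that polysaccharide as a group 4 capsule, which does not need the core. Your mutant could therefore be surface-positive in culture. Because you wash and stain before fixing, there is a risk that loosely held capsule comes away, taking antibody with it. That would fit a signal wandering just above background, although I can't distinguish it from weak binding to an exposed rough surface on these data.

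The other serious possibility is that the cultures have lost the O-antigen genes, which normally sit on the unstable virulence plasmid. Unless your strains have that locus stabilized or under selection, they may be largely phase II. A small bright subpopulation in your existing histograms would favour this, whereas a slight shift of the whole population would better fit residual capsule or background binding.

Accept the parent as your positive reference and the deletion as your negative, and leave galU unassigned. Repeat all three strains with each culture split between your current protocol and formalin fixation directly in the medium before any washing, and test colonies plated from those galU cultures for the O-antigen cluster by PCR. If early fixation reveals staining while the deletion stays dark, the mutant is surface-positive but sensitive to handling. If the cluster is missing, retest a colony that retains it. If the cluster is present and both preparations stay dim, record it as undetectable under these conditions, since formalin may not retain all capsule.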